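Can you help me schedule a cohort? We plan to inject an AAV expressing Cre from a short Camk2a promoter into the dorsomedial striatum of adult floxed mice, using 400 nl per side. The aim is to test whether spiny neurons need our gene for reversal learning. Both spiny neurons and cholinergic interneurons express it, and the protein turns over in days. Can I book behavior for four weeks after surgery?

Your timetable leaves the choice of cell type entirely to a promoter. Promoters are seldom perfectly selective, and when they drive an irreversible change, a little stray activity can do as much as strong expression. In a sparse population, nobody sees this without looking for it.

The interneurons will sit inside your injection site. If they lose the gene too, a learning deficit arising in them would be credited to spiny neurons, and the cohort couldn't answer your question.

Camk2a-driven Cre can reach beyond projection neurons: the BAC iCre mouse recombines in around 80% of striatal cholinergic interneurons. That figure doesn't transfer to a viral promoter, but it justifies a pilot before you book. Inject Cre reporter mice with the same batch, titer and volume, wait four weeks, and count the fraction of choline acetyltransferase (ChAT)-positive cells labeled within the injected area. Alongside them, inject a few floxed mice and co-stain for ChAT and your protein, since normal cell numbers don't establish that the gene is intact. If the interneurons retain the protein, schedule the cohort. If they lose it, allow time to validate a more selective driver first.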